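Dear Tomas,

Can a cell appear in a tissue without being part of it? In cultured epithelial sheets, stray cells sometimes sit on top and take up a reporter applied from above. Flattened images count them as members, so delivery to the sheet is overestimated. When true positives are rare, these few strays can supply the whole signal. Side views tell them apart.

The general difficulty is that nearness gets read as belonging, and the smallest signals suffer most.

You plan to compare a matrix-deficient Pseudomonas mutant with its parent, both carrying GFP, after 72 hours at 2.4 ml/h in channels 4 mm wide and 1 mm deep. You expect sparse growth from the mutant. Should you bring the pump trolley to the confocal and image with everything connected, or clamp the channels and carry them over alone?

The mutant's few attached cells correspond to the rare true positives, and settled cells to the strays. Your growth flow exerts about 1 mPa, which may not shift them. Clamping would keep them in the picture, and a mutant that hardly colonises could appear only partly defective.

Side views won't rescue you, though, because a cell resting on glass looks much like one anchored there. You need a mechanical test, so bring the pump.

In spare parent channels, raise the flow by steps until drifters disappear and biomass levels off, stopping short of tearing. Give every channel that same flush with warm medium, recording ml/h and duration. Image the same fields before and after to get the fraction retained. Finally, return to the growth rate and stain with SYTO 9 and propidium iodide, so that you call only attached, viable clumps biofilm.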